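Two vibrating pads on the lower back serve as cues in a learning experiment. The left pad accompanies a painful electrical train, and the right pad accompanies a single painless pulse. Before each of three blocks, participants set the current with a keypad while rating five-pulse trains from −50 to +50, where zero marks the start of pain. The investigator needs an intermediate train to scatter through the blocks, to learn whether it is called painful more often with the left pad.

Calibrate five pulses to −5 or lower, test with at most three, and pilot the real sequence until about half the tests hurt.

To see why, write the mean test rating as R = T − S + B. Here T is the calibration target, S is the reduction from fewer pulses summating, and B is the increase when trains arrive unbidden among painful ones. Replaying a threshold train gives R = B, which is painful. Ambiguity requires R near zero, so T must be about S − B.

B can exceed the five-point margin and S combined. Because ratings cluster near zero, a few surplus points can make roughly three quarters of tests painful. Every keypad recalibration recreates B, so ratings may rise even as higher currents suggest habituation.

The cause and size of B are uncertain, so estimate the correction locally. If tests overshoot, try T = −10 or two pulses. Both are untested, so repilot and verify that the painful train still hurts. Finally, compare pads within each person, since both share the calibration error.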